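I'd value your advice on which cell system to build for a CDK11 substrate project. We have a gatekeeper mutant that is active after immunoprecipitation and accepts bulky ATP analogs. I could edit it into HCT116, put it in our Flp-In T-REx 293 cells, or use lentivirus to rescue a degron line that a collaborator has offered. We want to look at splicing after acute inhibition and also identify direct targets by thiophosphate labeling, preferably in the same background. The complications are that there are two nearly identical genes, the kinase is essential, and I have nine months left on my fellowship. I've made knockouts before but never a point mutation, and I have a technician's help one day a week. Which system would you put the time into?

I'd put the time into rescuing the degron line, provided it removes both CDK11A and CDK11B. That handles the duplicate genes, keeps cells alive until the experiment, and could give you usable pools in six to eight weeks. A first knock-in could easily take four to six months, and activity after immunoprecipitation doesn't guarantee that your mutant supports growth.

Ask now for evidence that every allele is tagged, and confirm depletion yourself. Meanwhile, clone wild-type and analog-sensitive p110 with a small tag under a modest promoter such as PGK. Transduce at an MOI around 0.3 and use selected pools with near-endogenous expression. Keep the native coding sequence, since mitotic p58 is translated from an internal entry site.

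The deciding experiment is whether the mutant rescues growth and splicing after depletion. If so, titrate 1-NM-PP1 and 3-MB-PP1 from about 0.1 to 10 µM, looking for a dose that spares the wild-type rescue. Deplete the endogenous protein, inhibit for one to four hours, and check SF3B1 phosphorylation and intron retention before sequencing. OTS964 makes a good positive control.

For substrates, label nuclei or permeabilized cells, since ATP analogs don't enter intact cells, and use the wild-type rescue as background. Check now that your mutant accepts the bulky ATPγS version specifically. Near-endogenous expression can suit inhibition yet label too weakly in nuclei, so make higher-expressing pools in parallel and confirm cyclin L binding by co-immunoprecipitation. CDK11 may not need the boost, so use them if the thiophosphate ester blot is weak or known substrates are missing. Extra kinase can label nonphysiological targets, so check that hits fall on inhibition in the near-endogenous pools. Your technician's day is best spent on cloning, virus and banking cells.

If the degron hasn't validated by week eight, switch to Flp-In T-REx with an siRNA-resistant construct and knockdown of both genes. Residual kinase will blunt inhibition, but labeling should work well, so make those plasmids alongside the others. If the mutant itself fails to rescue, use it only for labeling and study splicing with OTS964. I'd choose HCT116 editing only if someone will continue the project.

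Aim to submit sequencing and MS samples by month five, leaving time to validate targets and write.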